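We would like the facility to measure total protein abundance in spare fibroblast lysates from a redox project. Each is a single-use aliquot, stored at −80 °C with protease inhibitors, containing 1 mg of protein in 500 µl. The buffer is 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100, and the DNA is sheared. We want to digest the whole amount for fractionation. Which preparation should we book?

Degradation in storage need not concern us, given inhibited aliquots that are thawed only once.

When a sample arrives outside a method's customary conditions, people tend to judge compatibility from the familiar properties of its ingredients. That goes wrong if the method works by overriding those properties. With SP3, our carboxylate bead cleanup, one pictures soluble, negatively charged protein avoiding negatively charged beads. After ethanol is added, though, the denatured protein probably sheds some detergent and clumps onto them. Trusting the first picture would underestimate recovery, and cost you a needless buffer exchange with losses of its own.

Please book SP3, and send the lysates without neutralising them. Although protocols generally specify pH 7 or higher, capture from your pH 6.0 buffer is efficient, at better than 90% even for albumin, which is notably tolerant of ethanol when native.

We will mix each 500 µl with 5 mg of drained beads, add 500 µl of ethanol, and retain the supernatant for a gel check. At this scale we wash five times with 80% ethanol, then digest on the beads in 50 mM HEPES, pH 7.7, with 10 µg each of trypsin and Lys-C.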